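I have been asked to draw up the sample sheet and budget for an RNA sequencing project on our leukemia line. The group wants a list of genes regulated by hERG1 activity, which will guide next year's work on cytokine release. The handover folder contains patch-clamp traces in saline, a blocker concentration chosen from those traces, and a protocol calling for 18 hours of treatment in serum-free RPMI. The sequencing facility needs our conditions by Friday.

The gene list will only mean something if the current is blocked during those 18 hours, and nothing in this folder shows that. Even serum-free medium can weaken a blocker within minutes. I could pay to sequence barely inhibited cells and conclude that the channel regulates nothing.

So I need rig time first. I'll make a series from the saline dose up to several tens of times higher, each in fresh saline, in RPMI warmed for 15 minutes, and in RPMI kept on our cells for 18 hours. On hERG1-expressing cells, I'll record tails at −120 mV after 10 seconds at 0 mV. Percentage block is 100 × (1 − tail with drug / tail in matching drug-free solution).

Could I just multiply the dose? No, the evidence is too narrow to supply a factor, and our drug may hold up perfectly well.

The sample sheet must reach a dose that still blocks strongly at 18 hours. If that means going higher, I'll budget for a second blocker and a line with EAG channels but no hERG1. Friday's doses will be provisional.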